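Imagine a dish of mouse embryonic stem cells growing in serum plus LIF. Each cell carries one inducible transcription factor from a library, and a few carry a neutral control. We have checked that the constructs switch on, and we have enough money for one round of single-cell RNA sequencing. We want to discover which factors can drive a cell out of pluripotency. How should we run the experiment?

Harvest about 24 hours after induction. You will be tempted to wait several days, because LIF opposes differentiation. But potent factors rewrite the transcriptome within 12–24 hours anyway. Their cells then divide more slowly and die more often, while the undifferentiated cells around them keep multiplying. If they lose one doubling daily, their relative representation is a half after one day and an eighth after three. So waiting removes the very cells you hoped to find. Collect early, and treat any later sample as an extra search for slower factors.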